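**Study guide: Predicting a filter's errors**

A receptor model that holds its ligand in the wrong pose looks like a bad choice for drug screening. Yet it can be the best one, possibly because its pocket suits other active compounds. Keeping only models that reproduce the crystal pose eliminates it before its performance is ever tested.

Similarly, when gut bacteria are sorted with a sugar-binding protein, species undetected in the starting sample are often deleted as noise. Sorting can concentrate rare cells enough to reveal them, however, so the deleted list can contain real binders, identifiable by testing pure cultures.

Both rules demand something that some true positives lack.

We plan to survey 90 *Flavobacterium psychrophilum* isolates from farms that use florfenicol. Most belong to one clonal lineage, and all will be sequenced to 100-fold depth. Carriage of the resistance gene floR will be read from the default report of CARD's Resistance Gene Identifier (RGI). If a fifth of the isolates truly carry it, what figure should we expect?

Once more, candidates must clear a fixed hurdle before being examined, so a whole class of them can be lost together.

| Role | Models | Sorted bacteria | Survey |
|---|---|---|---|
| Requirement | Crystal pose | Detection before sorting | Passing bitscore |
| Real case lost | Useful odd pocket | Rare binder | floR variant |
| Independent test | Trial screen | Binding in culture | Second search tool |

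Expect anything from a fifth down to zero. Clonal carriers probably share one variant and will pass or fail together, whatever the sequencing depth.

The analogies cannot tell us how small a difference is enough. As it happens, a full-length floR with 99% protein identity can score only Loose, which default reports omit. Request those hits with `--include_loose`. Begin with unvalidated limits of at least 80% identity and 80–120% of reference length, and verify that most of the reference aligns. Run ResFinder on all 90, resolve conflicts by direct alignment, and calculate carriage from the reconciled calls.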